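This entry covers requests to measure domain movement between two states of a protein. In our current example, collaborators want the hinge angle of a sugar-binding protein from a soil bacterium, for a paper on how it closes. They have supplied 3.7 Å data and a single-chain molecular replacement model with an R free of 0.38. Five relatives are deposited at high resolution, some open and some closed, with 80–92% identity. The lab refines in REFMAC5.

The telling detail is the 3.7 Å limit, at which refinement choices can shape the coordinates used to calculate the angle. Settle the model first.

1. Enter MAKE HYDROGEN NO in every job. Although riding hydrogens introduce no parameters, expect them to cost around half a point of R free here, and occasionally much more. The cause is unknown, and other versions or programs may differ. If you need them against clashes, compare a run with them and one without.

2. Leave the X-ray weight on automatic. Fixing it low seems prudent but usually fits worse.

3. Collect high-resolution homologues with at least 75% coverage and identity, favouring identity above 85%. Order them by global plus local r.m.s.d. to the model, smallest first, and prepare ProSMART restraints.

4. Refine for 40 cycles under those restraints, with jelly-body disabled. Use EXTERNAL WEIGHT SCALE 10, EXTERNAL WEIGHT GMWT 0.02 and EXTERNAL DMAX 4.2. This supplies geometry that the data cannot.

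5. Take that output through 20 cycles with jelly-body sigma 0.01 and the external restraints removed. Do not merge this with step 4, because the model needs a chance to relax away from its reference.

6. Repeat with the nearest one, two and three homologues, the most dissimilar one, two and three, and the full set, since another conformation can rescue a poor start. Also try backbone hydrogen-bond restraints, and jelly-body by itself.

7. Keep the run that minimises Q = R free + c × (best MolProbity percentile − this run's percentile), which balances fit against geometry. Calculate c as the R free range across runs divided by the percentile range, or use zero if all percentiles match. Picking a winner makes its R free slightly flattering.

8. Look for an R free two or three points lower and better Ramachandran statistics. Rebuild where difference maps demand it, and if progress stops, redo molecular replacement with another conformation. Measure the hinge angle only after this.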